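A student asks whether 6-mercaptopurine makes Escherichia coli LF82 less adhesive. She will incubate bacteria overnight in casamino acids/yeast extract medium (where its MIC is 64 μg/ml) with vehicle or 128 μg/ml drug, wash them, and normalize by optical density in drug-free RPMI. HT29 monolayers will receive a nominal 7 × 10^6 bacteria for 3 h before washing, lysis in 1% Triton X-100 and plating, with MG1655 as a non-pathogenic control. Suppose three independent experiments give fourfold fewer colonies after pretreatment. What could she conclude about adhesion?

If reduced adhesion turned out to be the wrong explanation, where would the error have entered? I keep coming back to the inoculum. She sets it by optical density but reads the result as colonies, which assumes that equal turbidity means equal numbers of colony-forming bacteria in both groups. Yet one culture has spent the night at twice the MIC, in the very medium where that MIC applies. Dead, injured or elongated cells still scatter light, and washing does not restore their ability to form colonies. If the treated suspension has a quarter as many colony-forming units per unit of optical density, identical adhesion gives her entire result. That is quite plausible when comparing an inhibited culture with one that grew freely.

Even if the drug is purely bacteriostatic, the three hours on the monolayer matter. Vehicle-treated bacteria can multiply while those recovering from disrupted purine metabolism may lag. A difference of just two doublings gives fourfold, and even one would explain much of the effect. Neither the vehicle nor MG1655 reveals these problems, and repeating the experiment would reproduce them.

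She could conclude only that pretreatment reduces the cell-associated colonies recovered per nominal inoculum. Lower viability or delayed growth is likely to account for some or all of that, so reduced adhesion is not established. I would have her plate each washed inoculum, match the viable doses, and express attached bacteria relative to total viable bacteria in parallel unwashed wells at the endpoint, using the same Triton treatment. A shorter attachment period, roughly 30–60 minutes, and a sub-MIC pretreatment shown to leave growth and viability intact would then test adhesion much more directly.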